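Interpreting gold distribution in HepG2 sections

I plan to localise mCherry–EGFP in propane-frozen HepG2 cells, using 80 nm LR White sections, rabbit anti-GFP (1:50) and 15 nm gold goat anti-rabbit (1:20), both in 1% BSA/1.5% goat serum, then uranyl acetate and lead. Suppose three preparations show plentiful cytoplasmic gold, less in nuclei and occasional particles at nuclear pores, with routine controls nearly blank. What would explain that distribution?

The mCherry–EGFP fusion is roughly 55 kDa and has no targeting signal as described. At that size it can diffuse through nuclear pores, but much more slowly than a single fluorescent protein.

Could the gold simply be antibody sticking to resin or cell structures? Sticking sufficient to give plentiful label should also appear in the routine controls, taking these to be the usual omission of primary antibody and staining of non-expressing cells. Those are nearly blank, both antibodies are applied with BSA and goat serum, and the pattern recurs in three preparations. Background is therefore too low to account for it.

The distribution is best explained by a soluble protein that is made in the cytoplasm and enters the nucleus slowly by passive diffusion, giving strong cytoplasmic and weaker nuclear labelling. Occasional gold at pores fits molecules caught in or beside the channel at freezing, within the roughly 20–30 nm precision of indirect labelling. Such particles should be sparse, because passage is brief and only epitopes at the section surface are accessible.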